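Photobleaching is meant to reveal whether molecules move: bleach a spot and watch for fluorescent neighbours to refill it. Bonds joining two lipid membranes can look fixed by this test, yet slide aside when a water blister stretches them, which drives them far harder than thermal motion does.

Calcium imaging can similarly show no response to the drug Yoda1 in a resting mutant of the force-sensing channel PIEZO1. During stretch the drug still prolongs its currents, possibly because force exposes another site. Both resting tests miss an ability that appears under load.

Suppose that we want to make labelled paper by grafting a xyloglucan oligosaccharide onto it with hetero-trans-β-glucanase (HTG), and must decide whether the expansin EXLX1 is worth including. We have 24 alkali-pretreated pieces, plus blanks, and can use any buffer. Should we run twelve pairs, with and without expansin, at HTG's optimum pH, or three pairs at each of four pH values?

The first design samples only the easiest condition, and assistance can be invisible until it is needed.

| Case | Easy condition | What is missed |
|---|---|---|
| Bonds | No blister | Mobility |
| Channel | No stretch | Drug response |
| HTG | Optimum pH | Expansin's help |

HTG may loosen cellulose unaided at its optimum, though this is untested. Twelve pairs could therefore lead us to reject a useful additive with misplaced confidence.

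Choose the second design, since here the revealing change is pH rather than force. EXLX1 stimulates grafting most at 4.5, moderately at 6–6.8 and insignificantly at the optimum, 5.5. Use 4.5, 5.5, 6.0 and 6.8. Compare absolute incorporation as well as fold stimulation, because a large ratio over a low baseline may still mean poorly labelled paper.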